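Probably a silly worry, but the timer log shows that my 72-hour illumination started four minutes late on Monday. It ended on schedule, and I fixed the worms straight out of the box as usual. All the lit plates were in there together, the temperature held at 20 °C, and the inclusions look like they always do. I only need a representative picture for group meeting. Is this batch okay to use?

Yes, the batch is fine to use. Four minutes is less than 0.1% of a 72-hour illumination, and all the lit plates got the same exposure and were fixed as usual. Pick a typical worm for your picture and label it 72 hours.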